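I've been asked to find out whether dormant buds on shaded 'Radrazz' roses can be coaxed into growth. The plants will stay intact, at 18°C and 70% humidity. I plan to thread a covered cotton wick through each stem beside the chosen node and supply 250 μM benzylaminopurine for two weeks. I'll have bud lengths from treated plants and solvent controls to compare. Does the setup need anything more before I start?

My one concern with wicks would be concentrated sugar. In these roses, at 300 mM and above, evaporation leaves sugar crystals along the cotton even under a cover. For that job I'd feed through a cut leaf stalk and verify arrival with labeled sugar.

But my tubes will hold only a dilute hormone, so that concern doesn't apply. Benzylaminopurine at 50–500 μM works by protected wick and releases the neighboring bud in low light. My dose sits comfortably in that range. I'll thread the wicks, cover them and go ahead as planned.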